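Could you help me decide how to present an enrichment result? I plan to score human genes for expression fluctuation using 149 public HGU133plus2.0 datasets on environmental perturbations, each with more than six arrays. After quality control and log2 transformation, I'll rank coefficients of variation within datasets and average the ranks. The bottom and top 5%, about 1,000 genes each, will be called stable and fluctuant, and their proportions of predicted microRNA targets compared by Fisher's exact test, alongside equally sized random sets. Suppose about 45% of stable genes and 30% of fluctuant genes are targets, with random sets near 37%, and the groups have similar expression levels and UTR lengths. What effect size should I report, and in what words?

The most direct effect size compares the two proportions. Targets make up 45% of stable genes and 30% of fluctuant genes, a difference of 15 percentage points and a ratio of 1.5. The odds ratio accompanying Fisher's test is about 1.9, but because targets are common, describing that as nearly twice as likely would overstate the result.

One concern is that the 5% cutoff is arbitrary, and comparing extremes usually gives a larger contrast than broader groups would. That would matter if the ratio were presented as applying to all genes, or if the cutoff had been picked for its result. Here it is set in advance, each tail holds about 1,000 genes, and the random baseline lies between them, as a graded relationship would predict. The gap is about seven standard errors, so a modest shift in the boundary is unlikely to erase it. Plotting target frequency across all rank bins would show the shape of the relationship, but the tail comparison stands without it.

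Expression level and UTR length could also create such a difference, since they affect measured variability and the opportunity for predicted sites. They would need to differ appreciably between the groups, however, and here they are similar.

The effect to report is the 1.5-fold ratio together with both percentages. Suitable wording, with approximate intervals to be recalculated from the actual counts, is: "Predicted microRNA targets were 1.5 times as frequent among the most stable 5% of genes as among the most fluctuant 5% (45% versus 30%; 95% confidence interval for the ratio, 1.3 to 1.7), a difference of 15 percentage points (11 to 19). Random sets contained about 37% targets, and the two groups had similar expression levels and UTR lengths." This should be described as an association with predicted targeting, without claiming that microRNAs cause the stability.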